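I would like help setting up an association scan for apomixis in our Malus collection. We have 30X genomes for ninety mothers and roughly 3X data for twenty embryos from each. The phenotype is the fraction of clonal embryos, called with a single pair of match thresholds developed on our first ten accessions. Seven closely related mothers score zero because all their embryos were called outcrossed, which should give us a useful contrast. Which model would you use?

Validate the phenotype with each mother's own shallow libraries before fitting any model, and treat those seven zeros as missing meanwhile. A genotype with high background mismatch can have all its clones called outcrossed under thresholds from other accessions. If relatives share that tendency, your scan could map measurement error. Covariates for ploidy and depth will not repair the calls.

1. Sequence one to three independent libraries per mother at 3X with the embryo workflow, starting with the seven and some ordinary mothers. Include known clones and sexual controls.

2. Inspect homozygous and heterozygous self-match for each mother, and pool only those that agree.

3. Fit fifth-percentile thresholds separately for any low group, testing coverage and control type. If it lacks known clones, reduce its heterozygous threshold by the gap between the fifth percentiles of ordinary replicates and known clones.

4. Recalculate the clonal fractions and compare unusual families with seed flow cytometry, since corrected thresholds may still miss clones.

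Then fit a binomial mixed model accounting for kinship and ploidy, with and without any families that remain doubtful.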